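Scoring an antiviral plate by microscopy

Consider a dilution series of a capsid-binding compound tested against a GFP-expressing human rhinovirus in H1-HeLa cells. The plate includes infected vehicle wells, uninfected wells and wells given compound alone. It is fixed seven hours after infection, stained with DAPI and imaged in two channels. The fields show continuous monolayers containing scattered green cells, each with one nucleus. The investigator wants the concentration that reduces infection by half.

A hasty tally of green cells would confuse a well containing fewer cells with a well containing less infection, so the count must be divided by total nuclei.

A further correction is needed for viruses that fuse and kill their hosts. Late in those infections, syncytia can remain attached after their GFP has gone, and they must be detected separately as clusters of DAPI-stained nuclei. Rhinovirus does not form syncytia, and this plate was fixed early, with its monolayers intact. Searching for nuclear clusters would add nothing useful, and the standard GFP-positive fraction is the right measure.

Segment the nuclei, measure GFP in and around each, and classify cells with a threshold derived from uninfected wells. Convert each well's positive fraction to percent inhibition as 100 × (vehicle − treated) / (vehicle − uninfected), using that plate's control means. Fit a concentration-response curve and read the concentration giving 50% inhibition. Present nuclear counts with the curve, including those from wells given compound alone, to distinguish antiviral activity from toxicity.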